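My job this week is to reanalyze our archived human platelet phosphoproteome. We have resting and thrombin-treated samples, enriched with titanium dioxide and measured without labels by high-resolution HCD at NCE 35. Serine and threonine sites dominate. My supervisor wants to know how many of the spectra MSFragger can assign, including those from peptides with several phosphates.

A quick count from a variable-phosphate search would come out too low, because most fragments have shed their phosphate at this energy. Merely adding labile offsets would still leave me over a tenth short, since the intact candidates bring little evidence. That mixture is competitive only nearer NCE 25.

I will therefore search phosphate exclusively in labile mode, even for multiple sites, using 0, 79.96633, 159.93266 and 239.89899 as S/T/Y offsets. I will switch on delta mass localization, enter −18.01056 as the fragment remainder and count matches at 1% FDR.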